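Standard strains can be missing functions that nobody thought to check. Today's reading gave me an example: the official representative of Gardnerella vaginalis, a vaginal bacterium, doesn't measurably secrete formate as its relatives do, probably owing to a truncated enzyme. If I tested a formate-blocking treatment on it, I'd see no drop, however good the treatment. I need to know that a function is there before measuring its loss.

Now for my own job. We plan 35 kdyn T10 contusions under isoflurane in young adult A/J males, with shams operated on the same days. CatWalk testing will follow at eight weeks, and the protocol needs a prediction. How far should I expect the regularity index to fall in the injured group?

Regular stepping is my formate, and the contusion is what should reduce it. I'd instinctively pencil in 95–100% for shams, but A/J shams manage only about 50%, with abnormal print positions besides. The match is loose, since the function isn't wholly absent. Still, this poor baseline is probably why mild injury leaves no clear mark on either measure. I should expect little fall, and mustn't read that as recovery.

I'll write the prediction around paw support, where the A/J deficit does show. Girdle support, the fraction of time on only forepaws or only hindpaws, becomes primary, and four-paw support secondary. I'll predict a difference from shams without specifying its direction, estimate its size in a pilot with at least three clean crossings per mouse, and see whether it holds after speed adjustment.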